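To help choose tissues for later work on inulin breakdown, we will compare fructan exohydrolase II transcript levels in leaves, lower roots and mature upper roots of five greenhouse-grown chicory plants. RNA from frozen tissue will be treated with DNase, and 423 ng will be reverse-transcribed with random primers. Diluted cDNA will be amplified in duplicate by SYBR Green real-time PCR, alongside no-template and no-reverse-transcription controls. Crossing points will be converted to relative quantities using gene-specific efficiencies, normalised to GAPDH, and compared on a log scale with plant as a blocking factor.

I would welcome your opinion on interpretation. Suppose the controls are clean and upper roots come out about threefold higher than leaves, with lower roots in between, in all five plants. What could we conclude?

Normalisation gives the ratio of exohydrolase to GAPDH transcripts, which tracks the target only if GAPDH is steady across tissues. Leaves and storage roots differ greatly in carbon metabolism, and GAPDH could plausibly differ threefold, or about 1.6 cycles. That bias would recur in all five plants, untouched by blocking or clean controls.

You could conclude that the ratio is consistently highest in upper roots, but not yet that exohydrolase expression is. Since RNA input was equal, inspect the raw crossing points: an earlier target signal in roots with steady GAPDH would support your ranking. Before choosing tissues, confirm it with two or three references validated across all three.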